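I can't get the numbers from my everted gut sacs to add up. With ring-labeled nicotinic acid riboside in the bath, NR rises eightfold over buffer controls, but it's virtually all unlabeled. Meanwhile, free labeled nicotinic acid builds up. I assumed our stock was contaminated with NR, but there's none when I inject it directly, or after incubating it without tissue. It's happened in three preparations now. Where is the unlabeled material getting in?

It's most likely coming from the tissue's own nicotinamide. Base exchange would swap the labeled nicotinic acid on your riboside for unlabeled nicotinamide, giving both unlabeled NR and free labeled nicotinic acid. BST1 (CD157) catalyzes this reaction and is abundant in small intestine. Your controls already argue against contamination, and a ring label can't follow the ribose.

The quickest test is to incubate sacs with unlabeled nicotinic acid riboside plus labeled nicotinamide, starting around 100 µM, alongside each compound alone. Sample at 0, 15, 30 and 60 minutes into cold solvent. Exchange predicts rapid formation of labeled NR that depends on the riboside and persists with 1 µM FK866, which blocks the route through NAMPT.

The main alternative is that your riboside is simply being cleaved while competitively protecting endogenous NR from breakdown. Ribose-labeled substrate separates these, since transfer puts the label into NR, whereas protected NR stays unlabeled. Include an equimolar nicotinic acid arm to check whether the released base itself raises NR.

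If the ribose transfers, try Bst1 knockout tissue. If activity persists, use forodesine to test purine nucleoside phosphorylase, which could move the ribose in two steps. Keep extracts cold and run them promptly, because NR degrades readily.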